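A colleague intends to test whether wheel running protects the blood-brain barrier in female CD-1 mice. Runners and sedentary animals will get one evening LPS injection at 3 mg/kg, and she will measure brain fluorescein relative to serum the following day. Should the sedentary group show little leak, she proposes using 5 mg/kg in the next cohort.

Raising a single dose is customary, but it may kill animals without yielding usable leak, as can happen in C57BL/6 mice. In young C57BL/6J males, 2 mg/kg intraperitoneally on two successive evenings opens the barrier, apparently with few losses.

Since findings vary among labs, she should pilot both schedules in her CD-1 females, an hour after lights-off, with matched vehicle groups and approved humane endpoints. She should assess survival and uptake 24 hours after the final dose. If one injection gives clear, survivable leak, she should keep it. If only two do, she should switch.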